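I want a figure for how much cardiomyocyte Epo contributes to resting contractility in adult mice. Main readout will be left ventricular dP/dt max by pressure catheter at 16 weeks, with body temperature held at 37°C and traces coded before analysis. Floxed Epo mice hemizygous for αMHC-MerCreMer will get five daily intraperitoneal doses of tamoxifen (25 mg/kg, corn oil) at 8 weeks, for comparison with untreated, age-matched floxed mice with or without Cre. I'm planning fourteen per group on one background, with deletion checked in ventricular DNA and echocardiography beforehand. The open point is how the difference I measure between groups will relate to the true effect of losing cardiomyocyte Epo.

Let's follow a cardiomyocyte through this. For five days it sees tamoxifen, and MerCreMer enters its nucleus, excising Epo and potentially damaging DNA elsewhere. Its energy metabolism and contraction may dip during that period. Our untreated controls experience none of this, so anything that persists will be counted as an Epo effect.

How much is likely to persist? High doses in this line can kill myocytes and leave scars, but 25 mg/kg a day is towards the low end, where dysfunction is generally mild and resolves within a few weeks. We then wait about seven weeks after the last injection. The drug clears, Cre returns to the cytoplasm, and our cell has ample time to recover. To mimic a fall of, say, 15 to 20%, we would need substantial lasting injury, which is unlikely on this schedule. A residue of a few percent is harder to exclude. Meanwhile, our untreated Cre-positive mice show whether simply carrying the transgene matters.

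Next, the cell spends those weeks without its own Epo, while renal Epo still arrives and its neighbours may adjust. Some myocytes will also escape deletion, which would dilute the effect. We should read the DNA check remembering that most ventricular nuclei belong to other cell types, so plenty of intact allele will remain even after efficient excision. By the time the catheter goes in, under the same anaesthesia and temperature in every group, we are measuring a heart that has settled after the loss.

So we should expect the difference, taken against the Cre-positive controls, to approximate the true net effect of losing cardiomyocyte Epo in adulthood, with little contribution from induction. If it comes to only a few percent, we would need tamoxifen-treated Cre mice without floxed alleles before assigning it to Epo, but a clear difference is most likely due to the deletion.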